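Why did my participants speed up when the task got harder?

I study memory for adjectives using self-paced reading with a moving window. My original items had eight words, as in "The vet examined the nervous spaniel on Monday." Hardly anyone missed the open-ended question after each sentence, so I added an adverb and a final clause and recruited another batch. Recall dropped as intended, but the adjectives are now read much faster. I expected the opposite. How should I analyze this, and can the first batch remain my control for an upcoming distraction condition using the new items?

Run a new control with the new items. Total sentence length can affect every region, including words that precede the additions. Expect unchanged words to take around a quarter less time in the longer versions. Harder recall does not guarantee more careful reading, and your old baseline could make distraction look harmless or even helpful.

First, equate total length in all conditions whose times you intend to compare. No model can separate two things that always changed together.

Second, if length interests you in itself, randomize it, preferably also within readers. People might see the long mask and ration their time, but that is conjecture. Hiding the length would test it.

Third, estimate your present difference from the words common to both versions. Use log(RT) ~ length * trial + (1 | participant) + (1 | item), plus the random slopes your data can sustain. Enter trial as a z-score and length as −0.5 for short and +0.5 for long. Transform the length coefficient b using 100 × (exp(b) − 1), so that −0.29, for example, means about 25% less time. Skip the customary within-participant residuals, because they center everyone on zero and erase the batch difference.

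Fourth, drop the old last words, such as "Monday," and whatever immediately follows the new adverb, then rerun it. Expect most of the speedup to remain.

Fifth, run a logistic mixed model of recall against trial before blaming boredom. Readers who accelerate while improving are probably learning. Falling accuracy would suggest they are disengaging.

Sixth, use the same number of trials, fillers and probe mix throughout. Frequently probed information is remembered better and unprobed words accelerate most, though length has far more influence on timing.

Take the quarter as a planning figure, since the evidence is incidental and comes from simple materials without fillers. Measure it yourself before assuming it carries over to mixed lengths, eye-tracking or verbatim recall.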